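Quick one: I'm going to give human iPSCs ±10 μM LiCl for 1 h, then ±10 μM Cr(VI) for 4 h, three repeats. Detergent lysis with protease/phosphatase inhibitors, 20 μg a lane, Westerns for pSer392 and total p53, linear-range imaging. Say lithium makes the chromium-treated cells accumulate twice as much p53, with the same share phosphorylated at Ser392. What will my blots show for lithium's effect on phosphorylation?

I start with what each antibody counts. The phospho-antibody reports the amount of p53 carrying phosphate at Ser392, and the total antibody reports the whole pool. Twice the p53 with the same share modified means twice as many phosphorylated molecules in 20 μg of lysate, since p53 contributes negligibly to total protein.

Could extraction distort that? Activated p53 binds chromatin, and chromium can crosslink proteins to DNA, so some might stay in the pellet. To change the comparison, though, lithium would have to alter substantially which p53 I recover. Both samples receive the same chromium and lysis, so I see little reason to expect that. I also wonder whether Ser392 phosphorylation could mask a C-terminal epitope of the total antibody, but with the same share modified, any masking cancels.

I therefore expect both the pSer392 and total p53 bands to be about twice as strong with lithium plus chromium as with chromium alone. Against a loading control, pSer392 will double, while the pSer392-to-total ratio will be unchanged, giving a fold change near 1. I would report that lithium increases p53 abundance, with a proportional rise in the phosphorylated form and no change in the fraction phosphorylated.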